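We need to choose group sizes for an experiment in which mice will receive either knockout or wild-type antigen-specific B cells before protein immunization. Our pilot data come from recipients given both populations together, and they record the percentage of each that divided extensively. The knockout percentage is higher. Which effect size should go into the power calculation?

Using the pilot gap could leave the experiment badly underpowered. Suppose both populations would normally score B. If knockouts gain g and, by taking help, cost their neighbors s, the gap is (B + g) − (B − s) = g + s. Separate hosts eliminate s, and halving an effect roughly quadruples the mice required.

Therefore, run matched knockout:reference and wild-type-littermate:reference transfers together. Estimate g as knockout minus littermate, and s as reference beside littermate minus reference beside knockout. Plan around g and between-mouse variance, allowing that g itself may depend on competition.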